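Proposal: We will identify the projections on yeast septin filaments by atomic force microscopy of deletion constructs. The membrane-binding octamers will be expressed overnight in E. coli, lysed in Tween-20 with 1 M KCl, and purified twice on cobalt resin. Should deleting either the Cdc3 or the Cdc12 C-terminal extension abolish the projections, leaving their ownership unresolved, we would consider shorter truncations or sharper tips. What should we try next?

Review: Both fallbacks still ask a contour to reveal what an object is made of. In a mixed sample, unrelated things can give the same contour, and the expected structure gets overcalled. Gas detectors that map radioactive grains have this trouble: air pockets in the specimen also give hotspots, probably by electrical discharge. Moving the specimen seems a good control, but the pockets move with it.

Your deletions have a similar weakness, because anything held by an extension disappears along with it. Septins can apparently retain E. coli lipid through detergent lysis, high salt and two affinity columns, as clusters repeating every 32 nm. That assignment lacks chemical confirmation, but finer truncations could well map a requirement for carrying lipid, which you would report as the projection itself.

Please test every construct for lipid next. Make chloroform and methanol extracts, including a buffer blank, and look for phosphatidylethanolamine, phosphatidylglycerol, cardiolipin and leftover Tween by mass spectrometry. If lipid turns up, try a CHAPS wash on the resin, remove the detergent, and verify that the lipid is gone and the octamers are whole. Then reimage. Projections made of lipid should vanish from the intact protein and return when lipid is added back.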